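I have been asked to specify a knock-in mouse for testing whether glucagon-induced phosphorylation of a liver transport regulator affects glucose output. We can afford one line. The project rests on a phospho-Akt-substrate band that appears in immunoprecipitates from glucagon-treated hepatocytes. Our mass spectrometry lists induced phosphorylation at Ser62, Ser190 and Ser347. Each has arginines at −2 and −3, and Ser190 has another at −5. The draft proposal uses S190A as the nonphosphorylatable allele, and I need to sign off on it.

The mouse is only useful if its allele removes the phosphorylation we mean to test, and I doubt S190A will. Ser190 alone fits the full Akt motif, but the antibody can pick up PKA-type sites such as Ser62 and Ser347. I expect S190A to keep an induced band. Normal glucose output in that mouse would leave our question unanswered, so I will settle the allele in cells first.

1. I will go through the treated and untreated spectra, listing every responsive site and every region without coverage. Any induced site with basic residues just upstream stays a candidate. I will not assign shares of the signal by motif quality.

2. I will express tagged wild type, all three singles, the doubles and the triple in hepatocytes, with and without glucagon. For each immunoprecipitate, N is phospho-signal divided by total recovered protein. The retained fraction is (mutant N with glucagon − mutant N without) / (wild-type N with glucagon − wild-type N without).

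3. I will combine substitutions until induction falls to background, revisiting the coverage gaps if the triple still responds. That implicates a set without proving that each member is detected, so I will also restore the serines one at a time.

4. I will check that the combined mutant retains its basal function, since a broken protein would confound the phenotype.

5. I will confirm each site on endogenous protein with a site-specific antibody validated against its alanine mutant. A persistent motif band in S190A would not rule out phosphorylation of Ser190.

6. I will test the kinase separately, comparing glucagon with insulin and PKA inhibition with Akt inhibition, using known substrates as controls.

The evidence behind my expectation is narrow and qualitative, so these results will decide the design. For now, I will budget for a triple substitution and hold the S190A order.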